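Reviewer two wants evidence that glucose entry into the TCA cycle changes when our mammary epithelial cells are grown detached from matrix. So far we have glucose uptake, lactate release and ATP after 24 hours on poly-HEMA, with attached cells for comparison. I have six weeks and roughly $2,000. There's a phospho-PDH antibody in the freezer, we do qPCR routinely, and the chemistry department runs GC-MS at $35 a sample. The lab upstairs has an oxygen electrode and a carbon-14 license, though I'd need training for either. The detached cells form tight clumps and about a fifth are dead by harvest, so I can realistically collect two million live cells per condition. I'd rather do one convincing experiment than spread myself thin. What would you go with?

I'd trace uniformly labeled carbon-13 glucose by GC-MS. It measures entry directly, and fractional labeling doesn't require counting clumped cells.

Run attached and detached cells in four independent experiments, labeling for the final 30 minutes or two hours of the 24. Sixteen samples, two unlabeled controls and six pilot samples cost $840, leaving plenty for tracer and reagents. Pilot first to confirm that a million cells suffice and labeling is still rising.

Use matched, pyruvate-free medium. Spin the clumps briefly without dissociating them, rinse in cold saline and quench in cold 80% methanol.

Report M+2 citrate relative to M+3 pyruvate, corrected for natural abundance, with M+2 glutamate and malate as support. A lower ratio indicates a smaller PDH contribution even after allowing for weaker pyruvate labeling from reduced uptake.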